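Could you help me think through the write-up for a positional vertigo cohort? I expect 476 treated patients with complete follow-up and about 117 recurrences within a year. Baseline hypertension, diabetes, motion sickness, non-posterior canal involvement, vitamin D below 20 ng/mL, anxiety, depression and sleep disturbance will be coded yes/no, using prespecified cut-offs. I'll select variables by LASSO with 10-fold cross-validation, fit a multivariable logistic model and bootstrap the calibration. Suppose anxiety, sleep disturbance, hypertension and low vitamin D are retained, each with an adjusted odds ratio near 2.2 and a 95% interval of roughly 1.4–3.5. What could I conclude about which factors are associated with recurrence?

With 117 recurrences and eight binary candidates, you have about 15 events per predictor, which is reasonable for this model. What remains is whether any processing step changes the answer along the way.

The regression could struggle to separate anxiety, depression, poor sleep and hypertension, since they tend to occur together. Serious trouble would need correlations of roughly 0.8 or more, whereas yes/no measures like these usually overlap much less. Your intervals give a direct check. A range of 1.4–3.5 implies a standard error of about 0.23 on the log odds scale, and a single predictor present in a third of this cohort would give roughly 0.22 with no collinearity at all. There is little room for variance inflation, and anxiety and sleep disturbance each remain associated after adjustment for the other.

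LASSO, besides simplifying the model, favours variables whose effects happened to look large, so an ordinary refit gives somewhat optimistic odds ratios and intervals. Your estimates lie about 3.4 standard errors from the null, however, corresponding to p values near 0.001. Choosing among only eight candidates is very unlikely to manufacture four such signals. Repeating selection within each bootstrap sample will capture that optimism in your calibration.

The yes/no coding also discards severity, which generally weakens associations and can leave some residual confounding. Because your cut-offs are prespecified, it offers no obvious route to spurious effects this large.

You can conclude that baseline anxiety, sleep disturbance, hypertension and vitamin D below 20 ng/mL are each associated with roughly twice the odds of recurrence within a year, after adjustment for one another, in a cohort with about 25% recurrence overall. Describe these as odds, since the risk ratios will be smaller. The omitted factors, including depression, added too little predictive information to be retained but may still be associated with recurrence. Whether treating the four retained factors prevents recurrence would need a trial.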